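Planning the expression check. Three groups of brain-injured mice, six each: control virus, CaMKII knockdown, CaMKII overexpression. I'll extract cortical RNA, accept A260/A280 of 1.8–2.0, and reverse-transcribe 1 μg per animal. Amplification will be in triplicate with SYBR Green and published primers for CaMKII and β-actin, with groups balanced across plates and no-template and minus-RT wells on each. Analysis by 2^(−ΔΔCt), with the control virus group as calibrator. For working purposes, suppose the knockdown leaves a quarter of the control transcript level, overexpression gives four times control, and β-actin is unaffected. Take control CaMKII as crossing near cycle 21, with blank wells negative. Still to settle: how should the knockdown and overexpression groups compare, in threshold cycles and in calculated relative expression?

SYBR Green responds to double-stranded DNA of any sequence, so a threshold cycle reflects CaMKII only if the intended amplicon dominates the fluorescence at that point. Primer-dimers or off-target products could add signal, making the knockdown look shallower. The wells with no template show what the primers do without any target, and they are negative. Even a dimer emerging around cycle 35 would lie about twelve cycles behind the knockdown samples, equivalent to well under 0.1% of their signal. An off-target cDNA product would not appear in those blanks, but it would have to rival an abundant cortical transcript to matter. That is unlikely with established primers, and a single melt peak would be routine confirmation.

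Vector or genomic DNA could also give the same signal, particularly in the overexpression group, where the vector carries the CaMKII coding sequence. Such DNA would amplify without reverse transcription, however, so negative minus-RT wells exclude a meaningful contribution. If neither virus had worked, all three groups would therefore cross near cycle 21, with no evident source of a spurious fourfold shift.

With β-actin unchanged and amplification close to doubling each cycle, each fourfold change corresponds to two cycles. The knockdown group should cross near cycle 23, giving a ΔΔCt of +2 and relative expression of about 0.25. The overexpression group should cross near cycle 19, giving a ΔΔCt of −2 and relative expression of about 4, against 1 for the control virus group. The knockdown should thus cross about four cycles later than the overexpression group, a roughly sixteenfold difference in calculated expression.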